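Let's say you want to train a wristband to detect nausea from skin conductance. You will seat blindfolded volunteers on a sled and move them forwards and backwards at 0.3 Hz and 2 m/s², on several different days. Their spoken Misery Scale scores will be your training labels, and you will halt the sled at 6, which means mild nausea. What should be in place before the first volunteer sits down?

You need sick bags, cleaning supplies and a consent form that mentions vomiting. "Mild" sounds as though you have time to spare. But over those visits, expect about a quarter of your volunteers to retch or throw up at least once within thirty seconds of saying six. You could try halting at four or five, or asking outright about nausea and halting at a yes. We don't yet know whether either protects people. And your detector needs examples of nausea to learn from, so here you stop at six, with a bag already in the volunteer's hand.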